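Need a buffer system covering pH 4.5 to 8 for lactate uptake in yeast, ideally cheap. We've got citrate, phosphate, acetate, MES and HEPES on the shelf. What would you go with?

I'd use a mixture of 50 mM potassium phosphate and 25 mM citrate, adjusted to each pH with KOH or HCl. It is cheap, covers 4.5 to 8 and keeps the same ingredients throughout. Buffering is weakest at pH 8, so measure the pH with cells present at the start and end of a mock assay.

Leave out acetate, which enters yeast as the free acid, acidifies the cytosol and can compete with lactate for transport.

Ionic strength and potassium will rise with pH, so balance them roughly with KCl if you are comparing small differences. If your yeast takes up citrate (Saccharomyces cerevisiae doesn't appreciably), or you need free magnesium or calcium, use 50 mM each of MES and HEPES instead. That mixture only buffers well down to about 5.5. Running both systems at pH 6 will reveal any buffer effect. Citrate is unlikely to block a lactate transporter, but do this check once, since a carboxylate in large excess can inhibit without being transported.

Keep the washed cells in cold water, give them about two minutes in buffer at assay temperature, and start with lactate adjusted to the same pH. Use short times, around 5 to 30 seconds, for initial rates. About a fifth of the lactate is undissociated at pH 4.5, so measure passive uptake at each pH, ideally in a strain lacking the transporter.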